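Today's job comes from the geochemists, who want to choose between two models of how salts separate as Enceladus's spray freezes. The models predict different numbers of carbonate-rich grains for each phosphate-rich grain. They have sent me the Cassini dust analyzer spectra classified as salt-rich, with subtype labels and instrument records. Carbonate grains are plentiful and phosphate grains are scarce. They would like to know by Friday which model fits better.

A ratio of labels only works if both kinds of grain had the same chance of entering this file, and I doubt they did. When the sodium ion itself starts the recording, its line at 23 u is absent. A carbonate grain still gives itself away through clusters, whereas a phosphate grain may never be called salty. The raw ratio would then favor the phosphate-poor model, perhaps by a factor approaching three.

So I need each event's trigger mode, and the share f of the file that triggered on impact. If all k phosphate events did so, the probability of that happening by luck is f^k. If only most did, I need the binomial tail. Given a strong association, I will divide impact-triggered carbonates by impact-triggered phosphates. That means actually recounting the carbonates, since scaling the old ratio by f is only approximate.

This reasoning rests on a handful of grains, so I will see whether the labels survive cropping just after sodium. It also overcorrects if phosphate grains trigger on impact more readily. The geochemists will get both ratios, with counting uncertainties, and a note on whether the preferred model changes.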